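Anyone fishing for a drug's RNA targets would assume that the capture tag merely retrieves the catch. Yet I read that building desthiobiotin into a light-activated probe can bring down enough unrelated RNA to hide the real target, probably because the tag or its linker binds RNA. My note: a handle present during a reaction can influence which partners meet.

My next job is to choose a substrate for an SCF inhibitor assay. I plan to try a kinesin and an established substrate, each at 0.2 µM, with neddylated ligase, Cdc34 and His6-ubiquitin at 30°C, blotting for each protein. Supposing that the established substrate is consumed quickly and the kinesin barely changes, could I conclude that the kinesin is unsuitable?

I too would have a handle on a reacting molecule, where it could add or obstruct contacts differently with each partner. Ubiquitin is my probe, and His6 my capture tag. The RNA case involves extra capture, whereas the known risk here is lost modification, so I might discard a good assay substrate.

His6 on ubiquitin can strongly suppress modification of a kinesin while sparing another substrate of the same SCF. The evidence is qualitative and the mechanism unknown, but I couldn't draw that conclusion. Nor need I attach a handle afterwards, since my antibodies detect the substrates. I'll choose using 75 µM untagged ubiquitin, and recheck any weak His6 result by running both ubiquitins on both proteins, with the E2 unchanged.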